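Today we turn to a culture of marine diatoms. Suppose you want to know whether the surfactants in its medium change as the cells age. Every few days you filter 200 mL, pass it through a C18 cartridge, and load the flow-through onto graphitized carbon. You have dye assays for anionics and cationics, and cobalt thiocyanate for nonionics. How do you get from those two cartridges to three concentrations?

You may be tempted to elute both into one tube for a stronger color. Think about what you would be mixing. C18 holds mainly anionics and nonionics, and carbon holds mainly cationics and nonionics. Put them together and the anionics hide the cationics from the dye, sometimes completely. If your aging diatoms simply released more anionics, you could report a cationic decline that never happened. Cationics also make cobalt thiocyanate overstate nonionics.

So use two tubes. Elute each cartridge with 8 mL of acetonitrile, dry under nitrogen, and redissolve in a measured volume of ultrapure water, about 4 mL. The split is imperfect, so each tube gets all three assays, against its own cartridge blank. That makes six measurements. Now, for each class, multiply concentration by extract volume, add the two amounts, and divide by your 200 mL.

Algal compounds may behave differently from the few model surfactants behind this advice. Take a mixed standard in fresh medium through the extraction, and spike a replicate of each extract with cationic standard to reveal leftover masking.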